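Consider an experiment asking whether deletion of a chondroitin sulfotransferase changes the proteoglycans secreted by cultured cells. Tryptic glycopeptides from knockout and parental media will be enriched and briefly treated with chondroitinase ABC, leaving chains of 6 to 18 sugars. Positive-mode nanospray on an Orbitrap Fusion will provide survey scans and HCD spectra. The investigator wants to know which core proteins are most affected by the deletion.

The comparison depends on taking sulfate counts from the right spectrum. HCD removes sulfate extensively, so fragments can make both cell lines look poorly sulfated and obscure a real difference. Precursors are measured earlier, and under these conditions they suffer only limited loss in the source. One positive-mode run per sample can therefore supply both identity and count.

Identify each peptide from its fragments. Then match the precursor within 10 ppm to the peptide mass plus 993.2809 + 379.1115k + 79.9568s Da, where k is the number of disaccharides beyond the hexasaccharide and s is the sulfate count. Subtract any phosphate, revealed by a fragment 212.0086 Da above the bare peptide.

Counts are minimums until source loss has been checked. Overlay chromatograms of precursors 79.9568 Da apart, and accept the counts if the lighter form is minor or separately eluting. Otherwise, rerun with a softer source. A falling share calls for keeping the softer settings, while an unchanged share favors a real glycoform.

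Finally, compare the two lines at matching peptide and chain length, and rank the proteins by the shift in their precursor sulfate counts.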